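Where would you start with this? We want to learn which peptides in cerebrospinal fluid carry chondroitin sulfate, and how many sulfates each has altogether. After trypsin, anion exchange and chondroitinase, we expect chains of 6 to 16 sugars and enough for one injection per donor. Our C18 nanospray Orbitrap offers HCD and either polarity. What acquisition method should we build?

Start by asking at which stage your most delicate feature gets lost. A bond that breaks readily in collisions can outlast mild ionization, probably because it receives less energy there, so it may need no special protection.

If you assume sulfate disappears throughout, you will choose negative mode or switching, and sacrifice peptide identifications from samples you cannot rerun.

Build a positive-only method. For these glycopeptides, loss is extensive in HCD but appears limited in a gentle source. Spray at about 1.8 kV, acquire MS1 at 120,000 resolution, and sequence with HCD at 30% and 40%. Count from the neutral precursor mass by subtracting the peptide, other modifications, 993.2809 for the hexasaccharide and 379.1115 per additional disaccharide, then dividing by 79.9568. Check the first run for lighter forms exactly tracking heavier ones, and soften the source if they are substantial.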